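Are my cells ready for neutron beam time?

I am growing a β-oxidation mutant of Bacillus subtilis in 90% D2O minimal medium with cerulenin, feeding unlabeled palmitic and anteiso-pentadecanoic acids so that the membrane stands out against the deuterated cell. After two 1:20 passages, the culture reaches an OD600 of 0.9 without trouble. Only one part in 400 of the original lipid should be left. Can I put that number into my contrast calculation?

No. That number counts only inherited chains, and your cells may still be making their own. Budget five to eight passages for clearance and adaptation, although that range rests on limited evidence. Let GC/MS of fatty acid methyl esters at every passage set the endpoint, continuing until iso-branched chains and anteiso-17:0 fall below your tolerance. Alongside each passage, run a cerulenin culture without fatty acids. Growth there means the inhibitor has failed, but no growth does not prove replacement. Calculate contrast from the measured composition of the harvested cells.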